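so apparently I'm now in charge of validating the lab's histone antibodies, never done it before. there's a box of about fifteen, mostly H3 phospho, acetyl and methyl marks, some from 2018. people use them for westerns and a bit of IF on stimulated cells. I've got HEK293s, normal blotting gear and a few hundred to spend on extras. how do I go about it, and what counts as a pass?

Test each antibody on cells where you've pushed its mark up or down, then spend your money on peptides for the doubtful ones. First list the clones and lots, look them up in the Histone Antibody Specificity Database and vendor peptide data, and prioritize those people actually use. The 2018 tubes may well be fine.

Make one large, aliquoted batch of HEK293 controls. Use nocodazole (100 ng/mL, 16 hours, keeping the floaters) for mitotic phospho marks, and trichostatin A (about 300 nM, 4 to 6 hours) for acetyl marks, each with a vehicle control. Lambda phosphatase on a duplicate membrane strip gives a phospho negative. Methyl marks need three or four days with an inhibitor, such as 1 µM tazemetostat for K27me3 or UNC0642 for K9me2, so borrow those or knockout lysates where you can.

Lyse directly in hot SDS buffer and sonicate, since gentle lysis leaves histones in the pellet. Run two or three loadings on a 15% gel, transfer to 0.2 µm membrane, block in BSA and normalize to total H3. A western pass is one dominant band near 17 kDa that scales with loading and moves the right way in two independent preparations. I'd want at least a twofold change, and near-complete loss with phosphatase.

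That doesn't prove site specificity, especially for acetyl antibodies, because trichostatin raises many sites together. For the important ones, dot blot 1 to 100 pmol of target, unmodified and closest rival peptides, looking for roughly tenfold preference. Since your lab stimulates cells, buy S10ph, K9me2S10ph and S10ph/K14ac first. Many Ser10 antibodies are blocked by K9 dimethylation and some by neighboring acetylation, so they can pass the mitotic and phosphatase tests yet miss a stimulated response. If K9me2 blocks yours, note that on the tube. Whether it hides a response varies with cells and stimulus, so check by running a peptide-validated H3K9me2S10ph antibody alongside it on the lab's stimulated samples.

Pass IF separately, using the lab's usual fixation and stimulus. You want nuclear staining that changes as expected at identical exposures, with a blank secondary-only control. Record each lot as passed, failed or unconfirmed for each application, and save the control lysates for checking new lots.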